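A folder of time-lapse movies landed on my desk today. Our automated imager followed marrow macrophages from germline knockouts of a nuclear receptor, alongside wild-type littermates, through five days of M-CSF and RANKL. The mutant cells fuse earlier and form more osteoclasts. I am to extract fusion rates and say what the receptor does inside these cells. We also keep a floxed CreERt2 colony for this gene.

What happened before the first frame? These cells descend from progenitors exposed to a mutant body's cytokines and hormones since development. They may have arrived primed, or with a larger share of ready precursors. Either could generate the full difference, and better tracking would not reveal the cause.

I need movies of cells that lost the receptor only after harvest. From uninjected mice in the floxed colony, I will prepare Cre-positive and Cre-negative macrophages and expose sister wells to 4-hydroxytamoxifen or solvent. Genomic qPCR will verify excision. Then I will film them at a RANKL dose low enough to leave room for faster fusion.

For each mouse I will take the treated rate minus the solvent rate, then subtract the Cre-negative mean from the Cre-positive mean. Recovering the germline effect would support action within these cells. A tight interval around zero would point elsewhere, though an earlier developmental role would remain possible.

I do not know how common carry-over is, since the evidence covers one mouse kinase family. For now, the movies show only that mutant marrow forms osteoclasts more readily.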